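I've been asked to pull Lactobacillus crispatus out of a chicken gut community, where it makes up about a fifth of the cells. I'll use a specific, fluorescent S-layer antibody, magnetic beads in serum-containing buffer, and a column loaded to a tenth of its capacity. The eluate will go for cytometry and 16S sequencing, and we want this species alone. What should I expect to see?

Overloading is the obvious fear, but at a tenth of capacity I can dismiss it. What bothers me is defining membership by what purifies together, because fellow travellers then get counted as members. Host RNA can band with virus shells and be called cargo without being inside them.

My equivalent would be bacteria stuck to the target. A mixed clump gives one fluorescent event, so I suspect cytometry will look cleaner than the sequences.

In L. acidophilus, adhering species survive specific capture and washing, apparently held by surface proteins. Trypsin can release them and leave label and capture intact, but my antigen may be more fragile. I'll bind antibody and beads, wash out the serum, and give half the sample 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. Foreign reads should fall relative to the untreated half. If target recovery falls too, I'll digest for less time.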